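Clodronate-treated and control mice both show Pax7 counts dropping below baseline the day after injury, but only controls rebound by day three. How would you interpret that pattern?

Most likely, both groups lose satellite cells to the injury, and the survivors need macrophages to expand on schedule. Some of the dip may also reflect Pax7 downregulation during activation. The shared drop argues against clodronate causing the initial loss, though day three alone cannot distinguish delayed from failed recovery.

I would pulse EdU a few hours before harvest on days two and three, then stain for Pax7, MyoD, myogenin and TUNEL. Less EdU incorporation suggests poor proliferation, more TUNEL in myogenic cells suggests death, and a higher myogenin fraction suggests premature differentiation. If you use barium chloride or cardiotoxin, match the volume across groups, since larger injections kill more satellite cells and can delay division.

Add day five and seven samples, confirm depletion with F4/80, and include PBS liposome controls and uninjured clodronate-treated muscle. Count whole sections, because uncleared necrotic fibers distort counts per field.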